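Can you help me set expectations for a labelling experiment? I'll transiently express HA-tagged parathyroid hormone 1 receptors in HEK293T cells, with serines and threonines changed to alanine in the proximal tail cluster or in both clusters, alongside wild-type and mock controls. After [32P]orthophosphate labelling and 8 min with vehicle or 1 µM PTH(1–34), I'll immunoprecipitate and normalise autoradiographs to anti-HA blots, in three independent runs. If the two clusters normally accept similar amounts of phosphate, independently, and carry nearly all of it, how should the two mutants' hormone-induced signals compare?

Let's give the wild type 100 units of hormone-induced phosphate, about 50 per cluster. Since the clusters are independent, removing one leaves the other's share intact.

What else differs between our lanes? The mutants might express less, but dividing by HA in the same immunoprecipitates cancels that, provided the blot is linear. The mutations leave the epitope alone. Surface delivery wouldn't fully cancel, because receptor trapped inside counts on the blot without meeting hormone. To make the proximal mutant resemble the double mutant, though, its surface fraction would have to fall severalfold. That is unlikely for alanine swaps in a flexible cytoplasmic tail, which leave the folded core and binding domain intact. Quantifying the mature receptor band, with a surface HA measurement if available, covers smaller differences. At 1 µM, the hormone should also saturate all three constructs, so modest affinity shifts won't matter.

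After subtracting mock background, normalising to HA and subtracting each construct's vehicle signal, we should see the proximal mutant at roughly half the wild-type response and the double mutant near zero. Any small remainder would come from sites outside the clusters. We should compare those increments, since fold stimulation also depends on basal labelling, which the mutations may change.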